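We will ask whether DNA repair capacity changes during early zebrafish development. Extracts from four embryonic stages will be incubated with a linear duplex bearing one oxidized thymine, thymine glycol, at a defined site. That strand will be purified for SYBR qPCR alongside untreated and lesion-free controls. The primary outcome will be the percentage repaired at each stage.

**Primer selection.** Taq can copy through thymine glycol, so flanking primers risk scoring unrepaired strands as repaired. In a synthetic hairpin, a primer covering the lesion and finishing one base beyond it (+1) cuts amplification up to about 50-fold, outperforming primers finishing before or opposite it. Because our sequence could rank them differently, we will first compare +1 with +2, 0, −1 and an end several bases short. Overlapping primers will pair A with the lesion. Equal damaged and undamaged inputs will share one plate, normalized to a lesion-free amplicon on the same strand.

**Reactions.** We will use non-proofreading Taq, 200 nM primers and 1 attomole to 1 femtomole of template. Annealing will descend from 64 °C by 0.4 °C per cycle for 10 cycles, followed by 30 at 60 °C.

**Calculation.** ΔΔCt will be the test-minus-reference threshold cycle difference, less the undamaged control's. Repair will equal (f − b)/(1 − b), where f = 2^(−ΔΔCt) and b is untreated substrate's f.

All stages will be assayed with the primer that best separates the controls while amplifying undamaged DNA efficiently.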